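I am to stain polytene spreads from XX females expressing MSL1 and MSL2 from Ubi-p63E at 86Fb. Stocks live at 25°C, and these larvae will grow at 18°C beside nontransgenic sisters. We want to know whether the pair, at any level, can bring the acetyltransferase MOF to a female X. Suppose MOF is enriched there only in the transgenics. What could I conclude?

These animals will be raised differently from their stock, and changing growth conditions can change how much product a gene yields. That misleads whenever a conclusion depends on the amount, or is carried over to the other condition.

Here the amount may well change. Contrary to the GAL4/UAS trend, Ubi-driven MSL1 and MSL2 at this site are more abundant at 18°C than at 25°C, for unknown reasons.

But my question is whether recruitment can happen at any level, and a positive result answers it however much protein was present. I'll rear at 18°C as usual and, if the staining comes out that way, conclude that the pair can recruit MOF to a female X.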